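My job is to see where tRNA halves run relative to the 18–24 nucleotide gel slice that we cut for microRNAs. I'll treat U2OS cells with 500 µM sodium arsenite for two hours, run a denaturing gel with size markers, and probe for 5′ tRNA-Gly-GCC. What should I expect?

An inducer that engages only part of a pathway can mislead about cause and amount. Arsenite frees RNases from RNH1 regardless of the antioxidant N-acetylcysteine, whereas peroxide only inhibits the RTCB ligase. Studying oxidation would call for 100 µM menadione for two hours, which does both and is antioxidant-sensitive.

My halves may well be sparse and owe nothing to oxidation, but I'm measuring length. A cut in the anticodon loop gives roughly 30–35 nucleotides, whatever prompted it. Induction varies between labs, which the blot itself will check. I'll keep the arsenite and look for a modest band above our slice.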